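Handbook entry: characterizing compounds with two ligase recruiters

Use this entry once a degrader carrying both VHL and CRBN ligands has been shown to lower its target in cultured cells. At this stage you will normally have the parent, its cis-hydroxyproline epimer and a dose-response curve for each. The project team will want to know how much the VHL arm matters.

People usually read VHL's importance from the gap between the curves, but higher epimer exposure can close or reverse that gap through CRBN.

1. Compare the parent's degradation rate and potency in matched wild-type and VHL-knockout cells, because this removes VHL without altering the compound.
2. Determine both compounds' CRBN engagement IC50s, live and lysed, around your assay time, because lysis separates binding from access.
3. Divide live by lysed values. Given equal binding, a smaller quotient suggests greater availability. Check every new pair, because evidence for this effect is limited.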